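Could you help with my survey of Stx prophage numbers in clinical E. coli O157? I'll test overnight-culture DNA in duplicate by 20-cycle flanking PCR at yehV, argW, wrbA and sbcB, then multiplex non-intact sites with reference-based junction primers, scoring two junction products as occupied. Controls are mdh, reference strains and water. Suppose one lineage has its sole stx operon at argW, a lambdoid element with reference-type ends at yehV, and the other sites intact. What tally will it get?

Flanking PCR will give intact-site products at wrbA and sbcB. It will fail at argW and yehV, because the inserts are far too long to amplify, so both go on to junction PCR. Assuming its ends match your primers, the argW prophage will give both products. So will the yehV element, since it has reference-type ends.

Does an occupied site mean an Stx prophage, though? Junction primers see only the boundaries between phage and chromosome, and the toxin genes lie well inside. This lineage's only stx operon is at argW, so the yehV element cannot carry one. Such elements are common at yehV in O157, and your duplicates and controls would all look correct.

Report these results as insertion-site occupancy. To count Stx prophages, add stx1 and stx2 PCR with subtyping, and link each operon to its site by long-range PCR or long-read sequencing.

The lineage will be tallied as two, although it has only one Stx prophage, at argW.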